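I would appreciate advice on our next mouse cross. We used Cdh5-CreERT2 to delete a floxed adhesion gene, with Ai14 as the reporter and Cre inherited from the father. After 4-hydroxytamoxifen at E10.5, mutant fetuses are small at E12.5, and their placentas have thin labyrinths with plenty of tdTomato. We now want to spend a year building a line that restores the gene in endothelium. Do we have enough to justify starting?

First establish where the gene was lost. Your pulse also labels sinusoidal giant cells and MCT1-positive syncytiotrophoblast I beside maternal blood, while sparing MCT4-positive layer II. Trophoblast inherits paternal Cre too, so it could contribute to your phenotype.

This pattern rests on few placentas, so confirm it by confocal imaging of tdTomato with both MCT1 and MCT4. Then assay your protein or the floxed exon's RNA in trophoblast and endothelium, since Ai14 can recombine without your gene being deleted. If trophoblast has lost it, test a trophoblast-restricted deletion before committing to endothelial rescue.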